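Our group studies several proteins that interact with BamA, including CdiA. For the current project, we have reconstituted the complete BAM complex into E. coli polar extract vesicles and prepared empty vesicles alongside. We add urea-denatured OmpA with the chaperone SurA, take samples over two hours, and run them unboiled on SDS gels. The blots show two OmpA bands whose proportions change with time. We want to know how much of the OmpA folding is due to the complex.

Most people would keep the extract, calculate the folded fraction and subtract the empty-vesicle value. Following the bands back to their origin shows that this is correct here.

Each OmpA molecule can fold with the help of BAM, fold into the bilayer unaided, or remain unfolded. A folded barrel resists SDS unless heated, so it migrates separately from the unfolded chain. If the blot responds linearly and equally to both forms, the folded fraction is F = folded/(folded + unfolded).

Empty vesicles report the unaided route, while proteoliposomes report both routes. The gain due to the complex is therefore F(BAM) − F(empty). When the unaided route is slow, it consumes little substrate, and this difference closely approximates the catalysed yield. A good lipid must thus hinder spontaneous entry while permitting the reaction of interest.

That second condition fails when the reaction is CdiA self-cleavage. CdiA appears to dock on BamA and then insert by itself, so extract suppresses the signal along with the background. Such an assay should start from DMPC. Here, though, the substrate is OmpA, and the reaction is BamA's own catalysis of barrel folding, which extract is known to support. There is no reason to change lipid, and a thin PC bilayer would let more OmpA fold unaided.

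The analysis can go ahead in the ordinary way.

1. Match the lipid, SurA, OmpA, residual urea and temperature between the two reactions.
2. Stop each timed sample in SDS sample buffer and leave it unheated.
3. Boil a duplicate of the final sample to identify the unfolded band.
4. Quantify both bands on an unsaturated exposure and calculate F.
5. Plot F(BAM) − F(empty) against time, and compare the initial slopes of the two reactions.
6. Repeat with independent vesicle preparations to estimate the uncertainty.

The resulting difference measures the contribution of BAM to OmpA folding under these conditions.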